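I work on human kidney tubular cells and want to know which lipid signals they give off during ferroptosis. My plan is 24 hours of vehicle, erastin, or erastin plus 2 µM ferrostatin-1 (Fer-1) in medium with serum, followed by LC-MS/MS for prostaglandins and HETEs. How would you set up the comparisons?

Culture medium brings its own oxylipins, and living cells remove many of them. A higher level over dying cells could therefore mean that removal has stopped. Incubate complete medium without cells for the same 24 hours and extract it with your samples. An analyte shows net release only if the erastin value exceeds both that medium and the vehicle supernatant.

Your rescue reference needs checking too. In healthy Pfa1 mouse fibroblasts, 1 µM Fer-1 for 72 hours reduces basal prostaglandin release. Whether tubular cells respond that way under your conditions is unknown, but if they do, a rescued sample could match vehicle while remaining well above its own baseline. Give healthy cells 2 µM Fer-1 for 24 hours, measure each prostaglandin, and count cells with and without the drug to see whether cell number explains any fall. Make sure basal concentrations are high enough to reveal one.

Where the baseline falls, assess rescue against the Fer-1-only wells. Where it is quantifiable and unchanged, keep vehicle as the reference.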